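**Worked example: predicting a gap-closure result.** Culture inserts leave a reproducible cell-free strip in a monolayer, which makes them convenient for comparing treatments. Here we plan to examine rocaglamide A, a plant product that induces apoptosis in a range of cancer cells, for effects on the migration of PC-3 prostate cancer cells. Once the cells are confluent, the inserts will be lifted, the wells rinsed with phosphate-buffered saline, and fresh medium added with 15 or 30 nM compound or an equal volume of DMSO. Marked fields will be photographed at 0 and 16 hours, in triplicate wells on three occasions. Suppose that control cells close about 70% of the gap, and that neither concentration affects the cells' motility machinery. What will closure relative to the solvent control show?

Let's put the rates side by side. If we assume a typical 500 µm gap, 70% closure means each edge advances about 175 µm, or roughly 11 µm per hour. That is a reasonable crawling speed, and the gap stays open, so our readout hasn't saturated.

Could killing hold the gap open? We would need substantial death or detachment within 16 hours, early enough to slow the edges. Rocaglamide A inhibits translation initiation, and at 15–30 nM we expect mainly slowed growth over this period, with appreciable apoptosis generally needing longer exposure or higher doses. Losing a few percent of a confluent sheet would barely move its edge, and rounding or holes would show in our photographs.

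What about lost division? With a doubling time of roughly 30 hours, we get at most about 45% more cells, and fewer at confluence. Most arise well behind the edge, while existing cells can cover a strip this narrow by crawling and spreading. Partly suppressing division should cost us only a little closure.

So we expect both doses to close close to 70% of the gap, or about 100% of the solvent control, with perhaps a slight shortfall at 30 nM.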